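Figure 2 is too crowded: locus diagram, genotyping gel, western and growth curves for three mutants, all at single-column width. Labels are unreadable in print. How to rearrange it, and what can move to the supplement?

Move the genotyping gel to the supplement and go to double-column width (about 175 mm).

1. Run one simplified locus diagram across the top, marking all three mutations. Primer positions can go with the gel.

2. Put the western at lower left, cropped with its loading control and size markers. Supply the uncropped blot in the supplement.

3. Give the growth curves the most space at lower right, with wild type and all mutants on one set of axes, labelled directly.

If you must keep a single column, move the diagram out too and stack the western above the curves. Either way, build at final size with 7 to 8 point text, keep strain order and colours consistent, and print at 100% to check.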